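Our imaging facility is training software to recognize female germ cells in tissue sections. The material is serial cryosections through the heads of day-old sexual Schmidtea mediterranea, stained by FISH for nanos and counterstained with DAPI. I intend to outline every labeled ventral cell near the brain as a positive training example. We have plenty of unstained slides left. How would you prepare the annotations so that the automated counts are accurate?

Build the annotations from spare slides stained for both nanos and piwi-1. Unlike those in the future testes, only around 40% of nanos cells near the brain express piwi-1. The rest are probably somatic, so your software would learn to overcount about 2.5-fold. That figure is provisional, and your annotations will let you check it.

Once neoblasts stain clearly, label nuclei surrounded by both signals in one confocal plane as positives, and single-marker cells as negatives. Give the software both channels. Avoid substituting klf4l, which leaves nearly half the female germ cells unlabeled.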